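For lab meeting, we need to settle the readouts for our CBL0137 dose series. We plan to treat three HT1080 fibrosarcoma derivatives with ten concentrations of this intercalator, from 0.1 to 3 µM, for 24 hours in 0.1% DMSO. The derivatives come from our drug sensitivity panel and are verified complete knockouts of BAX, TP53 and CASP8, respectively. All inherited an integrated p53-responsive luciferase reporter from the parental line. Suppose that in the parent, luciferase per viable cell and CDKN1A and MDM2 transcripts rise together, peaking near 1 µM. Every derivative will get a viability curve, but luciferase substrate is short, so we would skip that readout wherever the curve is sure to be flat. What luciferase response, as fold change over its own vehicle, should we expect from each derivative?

Your tempting saving is the TP53 knockout, so the issue is whether its curve is really sure to be flat.

BAX and caspase-8 act in cell death, and neither is needed for p53 to activate transcription. Losing them could change which cells survive at high doses, but should leave induction intact. Residual p53 is excluded by your verified complete knockout, and DMSO is matched in the vehicle. Some activation through p63 or p73 is possible, though you have no particular evidence for it.

The harder problem is the compound itself. CBL0137 intercalates into DNA, destabilizes nucleosomes and traps the histone chaperone FACT. That activates p53, but it can also open repressed chromatin without p53. Your reporter is integrated, so it is packaged in chromatin and may be partly silenced. The drug could therefore raise luciferase through its minimal promoter or neighboring sequences, though results on such p53-independent reporter activation differ between labs.

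Does the agreement with CDKN1A and MDM2 exclude this? It supports p53 activation in the parent, but does not show that all the light depends on p53, because both effects would arise from the same chromatin disruption at similar doses. Also, the knockout's vehicle signal will probably be low, so a small absolute increase could be a substantial fold change.

For the BAX and CASP8 knockouts, I expect, with good confidence, roughly parental induction peaking near 1 µM. For the TP53 knockout, I expect less absolute light but lean toward a rise above its own vehicle, possibly peaking at a different dose. That is a mechanistic inference, and I cannot give you a reliable magnitude.

Keep luciferase for all three, saving substrate by reading fewer concentrations in the more predictable BAX and CASP8 lines. If the TP53 knockout does respond, measure CDKN1A and MDM2 there before interpreting the light as p53 pathway activity.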